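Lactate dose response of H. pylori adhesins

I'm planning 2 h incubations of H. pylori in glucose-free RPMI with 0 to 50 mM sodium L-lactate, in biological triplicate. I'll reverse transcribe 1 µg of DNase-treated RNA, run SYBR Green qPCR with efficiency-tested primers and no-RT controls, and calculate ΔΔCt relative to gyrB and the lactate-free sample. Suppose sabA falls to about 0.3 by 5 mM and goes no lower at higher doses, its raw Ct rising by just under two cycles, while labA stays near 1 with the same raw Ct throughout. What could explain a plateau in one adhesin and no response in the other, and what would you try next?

Lactate could alter gyrB expression and so create an apparent fall in sabA. However, a ratio of 0.3 corresponds to about 1.7 cycles, matching the raw sabA shift at equal RNA input. Since labA is steady in both raw and normalised terms, gyrB must be steady too.

A background signal could create a false plateau, but it would have to supply nearly a third of the untreated signal. Contaminating DNA at that level would be obvious in the no-RT controls. Sodium and osmolarity could matter at 50 mM, but the effect is complete at 5 mM, which adds only about 3% to the medium's osmolarity.

The likeliest reading is selective, saturable lowering of sabA mRNA. Lactate uptake, metabolism or sensing may saturate by 5 mM, leaving basal transcription, while labA lacks the relevant regulatory input in this strain under these conditions. The next experiment should fill in doses from 0.1 to 5 mM and sample from 15 minutes to 4 hours to see whether 0.3 is a steady level. Comparing sodium chloride, D-lactate and pyruvate would test specificity, and a rifampicin chase would separate reduced transcription from faster decay. SabA protein or sialyl-Lewis x binding at later times would establish functional relevance.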